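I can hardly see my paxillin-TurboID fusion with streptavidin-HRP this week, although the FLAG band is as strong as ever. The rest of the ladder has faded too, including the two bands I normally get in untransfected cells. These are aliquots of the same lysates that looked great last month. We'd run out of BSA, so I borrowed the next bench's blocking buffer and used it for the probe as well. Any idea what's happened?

My bet is that the borrowed buffer contains milk. Milk carries free biotin, which occupies streptavidin-HRP before it can bind your blot, especially when the probe is diluted in it. Some casein and serum blockers do the same. The two bands in untransfected cells are endogenous biotinylated carboxylases, so their fading points to detection, while the strong FLAG band argues against degradation or poor transfer.

Ask what's in the bottle, including whether it contains sodium azide, which inhibits HRP and is my second suspect. Either way, run a fresh blot, block with 3% BSA in TBST, and probe for 30 to 60 minutes with freshly diluted streptavidin-HRP in the same buffer. If you still have no BSA, block in milk, wash five times for five minutes, and apply the probe in plain TBST. Washing and reprobing the existing membrane is also worth trying, but discard the old probe dilution.

If the signal stays weak with BSA, suspect the conjugate, or the ECL if your FLAG blot didn't use it. Dot some lysate or any biotinylated antibody onto nitrocellulose and compare your reagents with a neighbor's. Once the endogenous bands near 75 and 130 kDa return, your fusion should too.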